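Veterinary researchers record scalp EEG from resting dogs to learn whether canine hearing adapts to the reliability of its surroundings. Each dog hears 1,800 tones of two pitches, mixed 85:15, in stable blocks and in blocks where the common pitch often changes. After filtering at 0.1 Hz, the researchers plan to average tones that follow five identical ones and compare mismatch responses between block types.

Are the resulting 50–60 trials per cell enough?

They are marginal. Even when the mismatch is obvious, its smaller change between blocks has about double the error and can be missed.

What should the researchers do instead?

They should require just two identical predecessors everywhere, labelling pitch changes as deviants and third tones of runs as standards. Trials nearly double, and error falls almost 30%.

How can they check this in dogs?

Because the evidence is human, they should prespecify two and compare effect sizes and confidence intervals against five.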